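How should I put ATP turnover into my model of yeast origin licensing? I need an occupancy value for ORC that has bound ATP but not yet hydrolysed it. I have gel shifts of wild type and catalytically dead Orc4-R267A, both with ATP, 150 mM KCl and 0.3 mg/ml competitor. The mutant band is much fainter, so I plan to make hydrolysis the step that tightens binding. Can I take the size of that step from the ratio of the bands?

That ratio would give your model a tightening step that the data do not support. Besides blocking hydrolysis, R267A removes ATP's stimulation of DNA binding in buffers as stringent as yours. Wild type gains about sevenfold from ATP, while the mutant stays near the nucleotide-free level. Its reputation for normal binding rests on footprinting with less salt and competitor.

Get your parameter from wild-type ORC with ATPγS instead. Run both proteins with ATP, ATPγS and no nucleotide at a subsaturating ORC concentration, treating the nucleotide-free mixes with apyrase before adding protein. For each lane, divide the single-ORC band by the sum of that band and free probe. The wild-type ATPγS lane estimates occupancy with hydrolysis suppressed, provided little analogue turns over during the incubation.

Expect that value to be close to the one with ATP. If it is, let nucleotide binding drive the gain in occupancy in your model. Measure dissociation separately if you need rate constants, because equal occupancy does not guarantee equal lifetimes on DNA.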